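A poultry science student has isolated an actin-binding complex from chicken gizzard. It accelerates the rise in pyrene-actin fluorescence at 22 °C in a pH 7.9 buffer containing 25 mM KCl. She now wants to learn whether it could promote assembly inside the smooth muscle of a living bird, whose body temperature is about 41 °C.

Question 1. Why is the usual test, adding cellular amounts of KCl to the existing assay, unreliable?

Answer. It can produce a false negative. Salt weakens electrostatic binding, and the mixture still lacks the warmth and lower pH that favor actin assembly in the bird. Lost stimulation might reflect only that artificial combination.

Question 2. What should she run instead?

Answer. She should match the tissue in all three respects at once, starting near 41 °C, pH 7.0 and 100 mM KCl. She should adjust the pH at that temperature and lower the actin concentration if its lag becomes unmeasurable. Her original low-salt assay, run in parallel, checks that the complex is still active. In each condition, stimulation equals the maximum slope with complex divided by the maximum slope without it.

Question 3. Is activity guaranteed under the matched conditions?

Answer. No. The precedent is limited to activated talin-vinculin, and other regulators may differ. However, a negative result alongside a working low-salt control would be meaningful. A positive result would justify testing toward 150 mM KCl.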